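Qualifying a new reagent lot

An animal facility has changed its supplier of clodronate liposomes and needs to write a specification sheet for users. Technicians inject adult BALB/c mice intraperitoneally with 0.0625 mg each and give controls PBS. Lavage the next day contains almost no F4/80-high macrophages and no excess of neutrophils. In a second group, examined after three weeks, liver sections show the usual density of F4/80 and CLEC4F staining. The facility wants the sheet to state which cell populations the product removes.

The liver sections cannot show that Kupffer cells were spared. Liposomes pass from the cavity through lymph into blood, and even this small dose can destroy most Kupffer cells within a day. Monocyte-derived successors express F4/80 and acquire CLEC4F, so a repopulated liver may stain normally. What initially distinguishes the newcomers is their lack of TIM4.

To qualify the lot, collect lavage, liver and omentum from treated and control animals at 24 hours and at the times when users would start and finish experiments. The first collection matters most because it precedes refilling. Gate Kupffer cells as F4/80-high and CD11b-intermediate, leaving TIM4 out of the gate, and then record their total number and TIM4-positive fraction. A normal total with a lowered fraction signifies replacement. In the omentum, compare TIM4 within each CD102 subset, since most TIM4-positive cells normally carry CD102. Late samples need fate mapping because recruits can eventually gain TIM4.

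The sheet should list every affected tissue. Evidence beyond C57BL/6 mice and a single supplier is thin, so the facility must measure the extent of loss itself.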